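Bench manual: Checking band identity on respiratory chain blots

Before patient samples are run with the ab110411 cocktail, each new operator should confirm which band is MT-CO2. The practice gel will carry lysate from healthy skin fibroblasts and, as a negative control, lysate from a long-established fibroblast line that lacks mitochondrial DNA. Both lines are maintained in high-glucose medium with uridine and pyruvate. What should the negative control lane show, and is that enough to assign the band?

Expect no MT-CO2 band in the negative control. MT-CO2 can mislead in fibroblasts with partial loss of the mitoribosomal protein MRPL42, where it looks normal although complex IV is deficient. Those cells still carry the gene. This control line has long been without mitochondrial DNA, so it has no template for the protein, and the ordinary expectation holds.

1. Load equal amounts of the two lysates beside a size marker, so that the lanes can be compared directly.

2. Stain the membrane for total protein. This shows that a missing band is not due to failed loading or transfer.

3. Probe with the cocktail and choose an exposure that shows the healthy lane clearly. Absence is meaningful only when detection has worked.

4. Locate MT-CO2 using the supplier's band pattern. Position matters because other respiratory subunits also fall in cells without mitochondrial DNA.

5. If the band at that position is present in healthy cells and absent from the negative control, label it MT-CO2 and proceed to the patient samples.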